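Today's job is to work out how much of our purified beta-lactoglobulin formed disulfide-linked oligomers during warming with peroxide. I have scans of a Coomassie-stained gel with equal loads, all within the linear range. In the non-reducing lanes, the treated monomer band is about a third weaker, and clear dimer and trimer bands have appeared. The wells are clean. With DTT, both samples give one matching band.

Could some monomer be present but invisible? That worry arises on immunoblots, where oxidation can stop an antibody recognizing its target and make monomer loss exaggerate complex formation. These scans show Coomassie staining, which needs no epitope, so oxidized monomer still gets counted. Ordinary densitometry will do.

I'll subtract background, add the dimer and trimer intensities, and divide by the sum of all three bands. After doing the same for the untreated lane, I'll report both as approximate mass fractions. The collapse with DTT supports calling the oligomers disulfide-linked.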